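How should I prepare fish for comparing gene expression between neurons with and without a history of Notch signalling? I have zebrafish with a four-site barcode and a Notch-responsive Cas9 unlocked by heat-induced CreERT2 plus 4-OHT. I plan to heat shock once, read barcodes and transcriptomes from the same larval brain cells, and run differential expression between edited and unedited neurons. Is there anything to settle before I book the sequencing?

Settle the induction, because it decides who ends up in your unedited group. With this recorder, one shock edits about a fifth of mappable brain barcodes in fish selected for the Cas9 marker. Your supposedly Notch-negative group would contain many descendants of signalling cells, blurring the comparison. Cre excision is permanent, but that does not make one shock sufficient, and three widely spaced shocks look barely better on a gel.

Use this whole schedule, which edits about four-fifths. Give 35 minutes at 37°C at 8 hours post-fertilization, then 10 µM 4-OHT overnight at 28.5°C. At 24 hours, put barcode carriers singly in PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium. Run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, replacing the drug after cycle four. Finish with four hours in dishes of the drug at 28.5°C, and raise the marker-positive fish.

Expect larger deletions, with about a fifth of recovered barcodes too short to map. Your comparison needs only edited versus unedited, so accept that cost and cycle the embryos.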